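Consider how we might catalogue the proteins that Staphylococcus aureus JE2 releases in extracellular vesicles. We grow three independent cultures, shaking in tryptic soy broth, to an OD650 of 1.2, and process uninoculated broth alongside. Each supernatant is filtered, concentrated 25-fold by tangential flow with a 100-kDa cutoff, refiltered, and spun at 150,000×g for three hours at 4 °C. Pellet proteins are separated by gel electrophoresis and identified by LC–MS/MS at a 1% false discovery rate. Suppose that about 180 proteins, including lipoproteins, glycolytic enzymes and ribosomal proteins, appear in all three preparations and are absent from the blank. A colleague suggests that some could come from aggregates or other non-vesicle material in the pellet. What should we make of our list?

We should first ask what our procedure selects for. Filtration removes cells, the 100-kDa membrane retains large material, and ultracentrifugation collects whatever sediments fast enough. None of these steps requires a particle to have a membrane. Three hours at 150,000×g will bring down vesicles, but also ribosomes, protein aggregates, large enzyme complexes and any phage particles.

Is such material likely to be present in amounts that matter? Some cells lyse even in a healthy culture, and ribosomal proteins and glycolytic enzymes are among their most abundant contents. Vesicles account for only a tiny fraction of the protein in a culture, so lysis of a small fraction of the cells could make a comparable contribution, easily detected by mass spectrometry. Our lipoproteins are consistent with membrane material, and cytoplasmic proteins can be real cargo, but we would see the same names if they had simply pelleted alongside the vesicles.

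Our controls cannot separate these possibilities. The blank excludes proteins from the broth, but contains no bacterial debris. The three cultures establish reproducibility, but contaminants would sediment reproducibly too. The 1% false discovery rate concerns whether we have identified the proteins correctly, and says nothing about their location.

To assign them, we need to float the pellet through a density gradient such as iodixanol, locate the vesicle fractions by electron microscopy, and identify the proteins enriched there. Protease treatment with and without detergent would then help distinguish enclosed cargo from exposed material.

Our colleague is therefore right. We have about 180 proteins reproducibly present in a crude extracellular pellet, and they remain candidate vesicle proteins until we have purified it further.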